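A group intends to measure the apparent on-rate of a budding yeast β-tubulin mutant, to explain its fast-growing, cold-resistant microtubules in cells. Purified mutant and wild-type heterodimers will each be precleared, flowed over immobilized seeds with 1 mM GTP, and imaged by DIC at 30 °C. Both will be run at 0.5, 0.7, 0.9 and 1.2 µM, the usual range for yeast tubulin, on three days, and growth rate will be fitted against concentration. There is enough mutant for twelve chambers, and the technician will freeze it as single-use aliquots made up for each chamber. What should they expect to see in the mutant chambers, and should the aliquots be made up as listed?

The slope of growth rate against concentration gives an apparent on-rate only if the tubulin loaded remains free in solution. Mutant and wild type will share temperature, GTP, seeds and imaging, so those should not separate them. Equal loading, however, need not mean equal free dimer.

The listed range suits wild type because it supports growth from seeds with little assembly elsewhere. Fast growth and cold resistance suggest that the mutant forms a more stable lattice, and the same contacts could lower the threshold for spontaneous nucleation. Mutant chambers may therefore fill with unseeded microtubules, especially at 0.9 and 1.2 µM. These would obscure seeded ends in DIC and consume dimer, flattening the growth curve so that the fitted on-rate comes out too low. Preclearing removes existing aggregates but cannot prevent nucleation once the sample reaches 30 °C, and repeating on three days would reproduce the bias.

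This outcome is plausible rather than certain, because the cellular phenotype could depend on associated proteins. Long, persistent microtubules are a reasonable expectation, but a steeper slope is not assured, since stability can also come from slower dissociation. Moving the whole series downward without evidence could thus waste material on growth too slow to measure. Yet four concentrations on three days use all twelve chambers, and making them up in advance commits the supply to an untested range. The two proteins need not share concentrations for their slopes to be compared, provided each is measured where growth is linear.

The aliquots should not be made up as listed. Freeze the mutant as concentrated single-use portions for dilution on the day, and run the first chamber at 1.2 µM, watching for unseeded polymer and growth that slows with time. If neither appears, count that chamber and complete the original series. If either appears, try about 0.5 µM next, stepping lower if necessary, and spread the remaining chambers over three days at concentrations at or below the first clean one.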